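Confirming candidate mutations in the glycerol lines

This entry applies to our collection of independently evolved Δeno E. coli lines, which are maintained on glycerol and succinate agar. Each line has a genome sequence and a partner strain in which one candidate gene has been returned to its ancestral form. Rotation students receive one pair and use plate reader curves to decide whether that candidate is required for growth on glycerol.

1. Preculture both strains in M9 with xylose and 40 mM succinate, leaving out glycerol. This matters most, because our maintenance recipe can enrich suppressors that restore glycerol use and disguise a required mutation. Try 5 to 10 mM xylose, which is not an optimized range. Support comes from one background, so compare media for escape in each line.
2. Streak stocks onto glycerol-free plates and passage minimally, since selection can begin there.
3. Start about eight precultures from separate verified colonies, because wells from one preculture share its suppressors.
4. Wash three times in carbon-free M9 (6,000 × g, three minutes). This removes nutrients, although suppressors remain.
5. Inoculate M9 with 20 mM glycerol at OD600 0.01. Add supplemented wells to rule out dead inocula.
6. Plot cultures individually for at least five days, as averages conceal escape.
7. Sequence the whole candidate gene in growing revertants, since new substitutions can lie elsewhere in it. If it is unchanged, retest isolates and sequence their genomes.
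8. Report support for necessity when the parent grows consistently and viable revertants do not.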